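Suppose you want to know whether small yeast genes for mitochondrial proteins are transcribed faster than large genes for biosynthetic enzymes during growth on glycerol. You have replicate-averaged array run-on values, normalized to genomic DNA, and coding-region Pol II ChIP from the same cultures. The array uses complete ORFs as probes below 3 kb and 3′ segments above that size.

Remove the part of the run-on length trend that exceeds ChIP's before comparing the groups.

**Why is leveling the two probe classes insufficient?**

Within each class, run-on still declines more sharply with length than ChIP, despite DNA normalization. Because ChIP involves no run-on labeling, the surplus is treated as technical. Keeping it would give the small genes an unearned advantage.

**How do you remove the surplus?**

Standardize both log2 datasets over shared genes. For each probe class separately, fit a lowess curve of z-score against ORF length for each assay, beginning with a 20% span. Let b be the run-on curve minus the ChIP curve at a gene's length. Its corrected rate is 2^((z − b) × SD + mean), where z, SD and mean all come from the log2 run-on data.

**How can you tell whether it helped?**

The corrected trend should follow ChIP, with no added step at 3 kb. The approach assumes ChIP's trend is biological and has support from just one platform, so also see whether Spearman correlation with independent Pol II occupancy improves.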